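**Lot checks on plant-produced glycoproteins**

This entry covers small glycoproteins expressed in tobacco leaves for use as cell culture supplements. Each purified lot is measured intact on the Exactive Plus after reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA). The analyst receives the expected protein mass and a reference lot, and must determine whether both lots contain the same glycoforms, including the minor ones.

Use All Ion Fragmentation at 10 eV to remove bound TFA, which imitates extra glycoforms.

1. Enable it first, because the collision cell can strip most adducts even where 100 V in-source dissociation does nothing.
2. Where separation permits, also change entirely to 0.05% difluoroacetic acid, because diluted or blended TFA still binds.
3. Run the reference with and without the cell activation, because support for this practice is limited. Confirm that satellites at multiples of 113.993 Da fall and that sugar losses do not rise.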